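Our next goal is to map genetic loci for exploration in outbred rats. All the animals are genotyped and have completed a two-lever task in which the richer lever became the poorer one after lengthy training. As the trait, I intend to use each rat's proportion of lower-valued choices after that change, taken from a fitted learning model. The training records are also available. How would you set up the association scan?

Fix the trait first, or you may map habit. After reversal, the lower-valued lever is usually the trained favourite, so persistent rats score high without exploring more. Dropping early trials will not help, because habit can outlast value relearning by dozens of trials.

Scan instead on the lower-valued choice rate from the training plateau, where habit and value agree, accounting for relatedness. Scan post-reversal returns to the old lever separately, as loci specific to these may reflect habit or slow relearning. This split is unvalidated, so first check that it separates simulated habitual rats from simulated random ones.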